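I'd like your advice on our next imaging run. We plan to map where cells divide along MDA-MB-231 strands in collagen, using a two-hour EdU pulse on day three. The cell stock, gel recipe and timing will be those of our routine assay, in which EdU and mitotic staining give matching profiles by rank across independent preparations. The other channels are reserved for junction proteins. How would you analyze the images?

Reading EdU as division is standard, and its weakness is that it marks DNA synthesis. That misleads in strands where cells replicate at the rear and drift forward during G2 before dividing. Results differ between labs, which is why the deciding evidence is a local comparison with mitotic staining. You already have that comparison under these conditions, and your profiles match.

Go ahead with the planned channels. Score up to eight cells from each tip, pool ranks 5–8, and use the EdU-positive fraction at each rank as your proxy for division.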